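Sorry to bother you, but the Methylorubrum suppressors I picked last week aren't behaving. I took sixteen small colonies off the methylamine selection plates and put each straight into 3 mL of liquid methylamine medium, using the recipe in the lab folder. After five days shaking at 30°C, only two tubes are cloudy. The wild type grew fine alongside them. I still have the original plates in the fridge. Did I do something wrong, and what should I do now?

You probably did nothing wrong. Small colonies often fail in liquid because the inoculum is tiny and suppressors can grow slowly. Some may also be background growing on traces of carbon in the agar. Your wild type shows the medium supports normal growth.

Restreak all sixteen from the fridge plates onto methylamine, beside the parent mutant and wild type, and onto succinate as a backup. Allow up to a week at 30°C. Grow any that beat the parent in succinate, freeze some, then wash and inoculate methylamine at an OD600 of about 0.05. If none do, pick more colonies, favouring larger ones. If they restreak well but still fail in liquid, check that it contains as much methylamine as the plates, since a suppressor using an inefficient bypass may need more than wild type.

Meanwhile, keep the clear tubes shaking another week. Streak out and freeze the two cloudy cultures, checking for uniformly pink colonies, as they may be your strongest suppressors.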